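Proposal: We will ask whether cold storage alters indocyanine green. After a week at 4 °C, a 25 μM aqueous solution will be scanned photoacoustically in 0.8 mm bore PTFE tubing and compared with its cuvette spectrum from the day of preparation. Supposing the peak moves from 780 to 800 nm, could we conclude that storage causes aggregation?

Review: The second measurement brings the sample against much more surface than the first. Surfaces bind dilute substances through many feeble contacts, and the effect gets attributed to whatever is under study. Beads bearing lead-capturing DNA, for example, can retain lead regardless of sequence, giving false evidence of recognition.

Here you would credit storage with the tube's work. Even fresh dye adsorbs to PTFE, where it apparently aggregates, shifting about 20 nm redward with more evenly matched bands.

Please compare fresh and stored dye in cuvettes. For any tube scan, include copper sulfate for calibration and nickel sulfate to verify it, and inspect the cross-sections. Dye rings beside filled sulfate discs, with no shift in the cuvette, would point to the container.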